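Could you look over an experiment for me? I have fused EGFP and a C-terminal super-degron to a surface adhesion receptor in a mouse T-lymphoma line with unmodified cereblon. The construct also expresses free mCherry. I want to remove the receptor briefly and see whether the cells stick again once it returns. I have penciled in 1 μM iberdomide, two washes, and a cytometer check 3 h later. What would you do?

Begin at 10 nM for 6 h, and follow the washout for a full day. With tagged EGFP, doses of 100 nM and above produce an encouraging rise at your 3 h check, then a decline by 6 h that a second wash does not prevent. They also buy little speed. After 10 nM, that reporter regains about 70% of baseline within 3 h and is still around there the next day.

Run 1, 3 and 30 nM beside it, and rinse all four into fresh medium. Keep some wells in drug, and wash your vehicle wells like the rest. Collect cells before treatment, at washout, and 3, 6 and 24 h afterward. Gate on mCherry, take geometric means, and express (EGFP − background)/mCherry relative to vehicle. For the adhesion assay, take the smallest dose that removes enough receptor without a later dip.

Your fusion may behave differently from EGFP alone, so confirm that it disappears at all. Tagged PD-1, another membrane protein, barely degrades unless mouse cereblon carries I391V. If you need that substitution, titrate lower and check recovery afresh.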